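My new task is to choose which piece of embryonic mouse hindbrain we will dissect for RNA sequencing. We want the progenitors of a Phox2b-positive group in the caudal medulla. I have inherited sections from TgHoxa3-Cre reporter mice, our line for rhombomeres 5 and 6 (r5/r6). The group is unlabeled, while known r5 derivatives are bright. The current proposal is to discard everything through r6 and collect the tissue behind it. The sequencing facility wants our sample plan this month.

TgHoxa3-Cre labels descendants of r5 and rostral r6, but it misses those of caudal r6. Our unlabeled group could therefore come from tissue we are about to throw away. The bright r5 cells cannot reassure me, because they lie outside the gap. Above all, I need MafB-Cre, which covers the whole of r6, before I choose where to cut.

First, I will breed MafB-Cre, TgHoxa3-Cre and Egr2-Cre separately to one nuclear reporter, which will be easy to score against Phox2b staining.

Second, I will compare matched embryos when the neurons are specified, at about E11.5. Egr2-Cre marks r3 and r5, so the back of its r5 stripe gives me the r5/r6 border. From there I will measure how far each other driver extends caudally. Label beside the otic vesicle is not enough. The evidence for these boundaries is limited, and they may shift with reporter and background, so I need our own map.

Third, for each driver and animal, I will divide the group's reporter-positive, Phox2b-positive cells by all its Phox2b-positive cells.

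Fourth, I will let the pattern choose the tissue. If all three drivers label the group, we collect r5. If only MafB-Cre and TgHoxa3-Cre do, we collect rostral r6. MafB-Cre alone points to caudal r6. If MafB-Cre leaves it unlabeled despite verified coverage, looking outside r5/r6 is justified. Partial labeling could mean mixed origin or mosaic recombination, so I would keep the dissection broad.

Fifth, I will look for late Cre expression in the group, since some differentiated neurons and microglia express MafB. If possible, I will also delete a gene these neurons require with each driver and see which deletion removes them.

For now, I can only write "not derived from r5 or rostral r6, with caudal r6 untested." If the sample plan cannot wait, caudal r6 stays in it.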